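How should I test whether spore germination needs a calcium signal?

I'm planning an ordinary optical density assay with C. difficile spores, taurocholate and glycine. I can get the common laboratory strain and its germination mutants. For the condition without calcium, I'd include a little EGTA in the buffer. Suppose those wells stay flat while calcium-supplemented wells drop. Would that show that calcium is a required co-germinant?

The EGTA in your control is what stands out. In vitro, 630∆erm spores in HEPES-saline germinate with taurocholate and glycine without added calcium, even without their calcium dipicolinate store. EGTA inhibits them at just 2–10 µM, so your flat wells wouldn't establish a co-germinant requirement.

Why does so little block them? One possibility is that calcium acts as a cofactor after sensing. Trace calcium could instead signal alongside glycine, and EGTA binds other metals as well. You needn't settle this to choose your control, because chelation disrupts all those possible roles at once.

Use store-free ∆dpaAB spores in ordinary buffer with 0.2% taurocholate and 50 mM glycine at 37°C. Expect OD600 to fall only 10–15% in an hour, so include ∆cspC for settling and confirm weak responses by time-lapse microscopy.

In other wells, find the lowest EGTA concentration that largely blocks germination, then compare no addition, EGTA, equimolar CaCl2, and both. Present that series as your depletion test, and make the unchelated wells your "no added calcium" control.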